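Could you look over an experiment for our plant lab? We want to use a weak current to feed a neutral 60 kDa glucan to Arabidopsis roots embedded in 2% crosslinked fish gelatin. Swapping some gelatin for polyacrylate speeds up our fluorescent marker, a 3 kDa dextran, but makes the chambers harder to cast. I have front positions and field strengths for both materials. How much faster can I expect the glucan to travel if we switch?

Measure a glucan-sized tracer before deciding. Compared with your marker, it might move half as fast in plain gelatin but around 50% faster with polyacrylate, even in gels this dilute. Switching could therefore help three times more than your data suggest.

Run neutral 3, 10 and 70 kDa dextrans through both materials in root medium, in triplicate. Subtract field-off from field-on front speed over equal intervals, divide by field strength, and decide using the 70 kDa ratio. Reports disagree and fish gelatin may differ, so let those runs establish the direction.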